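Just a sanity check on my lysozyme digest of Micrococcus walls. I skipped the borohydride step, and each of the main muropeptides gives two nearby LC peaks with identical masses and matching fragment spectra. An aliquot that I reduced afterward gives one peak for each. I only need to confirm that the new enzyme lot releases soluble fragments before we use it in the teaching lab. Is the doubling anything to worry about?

No, the doubling is expected. Lysozyme leaves a reducing MurNAc end on each fragment, which interconverts between alpha and beta anomers slowly enough for the column to separate them. Borohydride converts both to the same muramitol form, so your single peaks after reduction confirm the explanation.

The new lot is releasing soluble muropeptides, and you can go ahead and use it without repeating the digest. If students will run the LC themselves, either include the reduction or tell them to expect pairs and add the two areas together.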